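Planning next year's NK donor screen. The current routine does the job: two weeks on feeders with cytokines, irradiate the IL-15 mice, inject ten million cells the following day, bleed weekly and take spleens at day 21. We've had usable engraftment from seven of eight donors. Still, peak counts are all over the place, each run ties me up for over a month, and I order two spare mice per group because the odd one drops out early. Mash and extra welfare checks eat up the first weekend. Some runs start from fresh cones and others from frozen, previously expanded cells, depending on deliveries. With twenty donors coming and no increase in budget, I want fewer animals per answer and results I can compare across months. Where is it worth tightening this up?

I'd tackle the dropouts first. Cells straight from cytokines can cause donor-dependent weight loss within 48 hours, which irradiation worsens, costing spares and biasing comparisons.

1. Wash on day 12 and withhold all cytokines until injection on day 14, growing surplus. Results vary between labs, so pilot against unrested cells and irradiation alone, checking viability, daily weights and engraftment before dropping spares.
2. IL-15 mice generally support engraftment without irradiation, so test omitting it using two donors, three mice per arm. If counts are too low, try 0.9 Gy for NOG-IL-15 or up to 1.5 Gy for NSG-IL-15, four days beforehand.
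3. Freeze every donor unexpanded, then expand once, since re-expanded cells can engraft less well. This standardises starting material and lets you batch donors.
4. Include one banked reference donor in every run, matching mouse age and sex.
5. Exclude poor donors in vitro on expansion, killing and residual CD3.
6. Report cells per microlitre using counting beads. If existing day 14 bleeds predict day 21 rankings, finish a week earlier.

Then screen with three mice per donor, retesting only the finalists.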